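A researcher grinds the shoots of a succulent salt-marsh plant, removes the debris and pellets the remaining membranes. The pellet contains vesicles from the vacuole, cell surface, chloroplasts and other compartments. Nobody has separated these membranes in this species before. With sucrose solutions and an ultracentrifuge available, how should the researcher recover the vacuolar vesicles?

Collecting above 22% (w/w) sucrose assumes that tonoplast is lighter than 1.09 g/mL, which is not always true.

A vesicle sinks while it is denser than its surroundings. An interface therefore traps it only when ρ(upper) < ρ(vesicle) < ρ(lower), where ρ is density. Salicornia bigelovii shoot tonoplast, estimated at 1.11–1.13 g/mL, would mostly pass through 22%.

Choosing layers thus requires measuring ρ(vesicle). Spin microsomes to equilibrium on continuous 20–45% sucrose, locate V-ATPase by immunoblotting, and read those fractions by refractometry. Set one layer just lighter and another just denser, then collect between them.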